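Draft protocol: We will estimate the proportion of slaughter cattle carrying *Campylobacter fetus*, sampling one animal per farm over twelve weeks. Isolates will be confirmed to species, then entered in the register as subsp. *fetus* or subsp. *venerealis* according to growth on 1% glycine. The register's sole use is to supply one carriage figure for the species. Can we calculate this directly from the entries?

Comments: The register relies on a yes-or-no criterion, and such criteria shortchange a group whose members do not all meet them. Subsp. *venerealis* can tolerate 1.1% glycine, so some may be entered as subsp. *fetus*. A claim about subspecies would need several concentrations, with growth above 1.1% required for *fetus*.

To bias your figure, however, the criterion would have to remove animals from the total. Species confirmation comes first, and both labels count toward it. Moving an isolate between columns leaves their sum unchanged, so no additional plates are needed.

1. Culture, confirm and register the isolates as drafted.
2. Count each animal with confirmed *C. fetus* once, under either label.
3. Divide by the number sampled, and report culture-positive carriage with a binomial confidence interval.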